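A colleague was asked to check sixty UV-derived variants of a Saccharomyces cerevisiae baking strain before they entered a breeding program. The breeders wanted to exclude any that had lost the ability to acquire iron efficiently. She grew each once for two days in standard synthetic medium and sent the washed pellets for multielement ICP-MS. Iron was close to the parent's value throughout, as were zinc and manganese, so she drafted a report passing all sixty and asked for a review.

Reopen the export and look for raised molybdenum before passing any variant. In well-supplied budding yeast, faulty high-affinity iron uptake can leave Fe, Cu, Co, Mn and Zn looking ordinary while Mo climbs, sometimes to double. Normal iron therefore does not support the report's conclusion, and neither does the lack of extra zinc or manganese. Low Fe and low Cu should remain criteria, because uptake defects do show that way in some conditions.

The evidence for a rise in Mo alone is narrow, and it may not hold in a baking background. She should verify that the medium supplies enough molybdate to measure in pellets. She should then put FET3, FTR1 and CTR1 deletions and the iron-limited parent through the same growth and washing, checking that Mo rises and whether Fe or Cu drops.

Single cultures may miss about half the real hits, so the repeat needs four per variant. The panel should cover Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd if they are supplied. After correcting for biomass and plate, she should subtract the reference median and divide by the robust standard deviation. A score above about 3.5 for Mo, or below −3.5 for Fe or Cu, puts a variant on hold. Control recovery and the false discovery rate should set the final cutoffs.

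For a variant with high Mo, the first suspicion is iron shortage, possibly through poor copper supply. If K and Mn are also down, mitochondrial damage is more plausible. If Mg, P and Co are down, she should suspect the vacuolar ATPase.

Nothing should be discarded on Mo alone, since some mitochondrial and transcription mutants look identical. Held variants need an iron-chelator growth test, an iron-regulon expression assay, and a test of whether added iron or copper normalizes growth and Mo. Glycerol plates with and without those metals, and the pH of the spent medium, complete the check.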